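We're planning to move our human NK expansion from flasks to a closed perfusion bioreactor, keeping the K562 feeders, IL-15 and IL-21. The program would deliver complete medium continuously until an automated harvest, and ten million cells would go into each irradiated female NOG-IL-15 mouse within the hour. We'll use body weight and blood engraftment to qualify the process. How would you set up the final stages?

Add a wash and a cytokine-free hold before harvest. Continuous perfusion keeps the cells stimulated to the end, and cells fresh from this feeder and cytokine combination cause transient weight loss in your strain at 24–48 hours, to a degree that varies by donor. You could end up blaming the reactor for it.

Washing and resting for 2–4 days prevents the loss in conventional culture, with engraftment intact. Start there, although a reactor may behave differently. Two days before harvest, wash the cells and switch to a feed containing no cytokines. Merely stopping the cytokine supply leaves residual cytokine in the vessel, and the wash may itself provide part of the benefit. Use the same hold for each donor.

Laboratories also disagree in their results, so make your first qualification run a split batch. Wash both portions and resume cytokines in one only. Inject equal viable doses, and measure weight and circulating NK cells alongside irradiated mice given no cells. Unless the rested portion fails, lock the wash and two-day hold into the program.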